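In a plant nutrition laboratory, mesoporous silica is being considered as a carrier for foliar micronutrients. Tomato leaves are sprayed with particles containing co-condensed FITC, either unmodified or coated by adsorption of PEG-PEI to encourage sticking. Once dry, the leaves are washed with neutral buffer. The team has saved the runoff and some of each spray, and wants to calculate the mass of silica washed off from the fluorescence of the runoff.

Runoff fluorescence comes from background plus particle emission, so signal = blank + slope × concentration. Solving for concentration requires the right slope, and PEG-PEI can shrink it some 5- to 20-fold, despite the brightening its positive charge suggests. A common slope would therefore exaggerate sticking. Since this range is little tested, compare both sprays' net fluorescence at equal silica content.

Dilute each spray into particle-free leaf washings as its own standards. Rock standards, blanks and runoff overnight in 1 M NaOH, dissolving the silica and equalising the dye's surroundings. With 490 nm excitation and 520 nm emission, mass removed = runoff volume × (signal − blank)/that spray's slope.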